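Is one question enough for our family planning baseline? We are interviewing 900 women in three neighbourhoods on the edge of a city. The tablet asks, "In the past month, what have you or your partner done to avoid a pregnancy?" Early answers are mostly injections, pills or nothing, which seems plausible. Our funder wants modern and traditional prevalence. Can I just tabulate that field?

That field may miss substantial modern use. Describe every unmentioned method to everyone, including women answering "nothing", and save those replies separately. Include implants and injectables, because their reported use can double in some places once they are named.

Compare weighted prevalence before and after. Counting only each woman's most effective method, expect modern use to gain more points than traditional use. Counting all her methods, modern gains can still rival traditional ones. Report both.

Not every team finds this pattern, so test it in each neighbourhood first.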